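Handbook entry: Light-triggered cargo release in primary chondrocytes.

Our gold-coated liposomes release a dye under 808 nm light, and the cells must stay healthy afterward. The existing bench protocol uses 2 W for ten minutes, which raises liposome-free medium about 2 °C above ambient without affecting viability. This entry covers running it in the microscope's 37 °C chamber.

Cells starting at 37 °C may withstand only a fifth to a third of the laser power they tolerate at ambient temperature, even when bulk warming looks trivial. Treat 2 W as damaging, whatever a thermal dose calculation says.

1. Expose liposome-free cells in the chamber to 0, 0.2, 0.4, 0.6, 0.8 and 1 W, because the limit may lie near the bottom. Match the final dish, volume and duration, which all affect heating.
2. At 24 hours, express blank-corrected metabolic signal relative to equally warmed dark controls. Count and death-stain cells, since missing cells cannot stain.
3. Work below the first decline, with at least 90% viability in three runs, because significance tests can overlook real losses.
4. Establish a harmless liposome dose, load and rinse. Compare neither, either and both treatments to confirm that release occurs without injury.
5. Log irradiance and starting temperature, and repeat for each cell type. The expected reduction rests on sparse tumor cell data, so chondrocytes may differ.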